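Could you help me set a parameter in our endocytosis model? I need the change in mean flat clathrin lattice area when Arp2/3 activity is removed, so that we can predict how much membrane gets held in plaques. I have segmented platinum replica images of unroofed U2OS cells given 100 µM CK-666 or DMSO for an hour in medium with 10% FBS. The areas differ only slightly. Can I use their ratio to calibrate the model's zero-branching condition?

Please hold off on the fit, because your treated cells probably still had plenty of branches. CK-666 leaves abundant branched actin in 2–10% serum, so your ratio would likely build too weak an Arp2/3 effect into every prediction.

Start by reopening both image sets and recording what fraction of lattices touch branched networks. If contact is common after treatment, label those data as partial inhibition.

For calibration, prepare new cells with roughly 18 hours in DMEM containing 0.1% FBS. Follow with 200 µM CK-666 in L-15 containing 0.1% FBS for 4 hours at 37°C in air. Include an identically starved 0.2% DMSO group and a 10% FBS group. Unroof promptly in ice-cold buffer with phalloidin and fix immediately.

Repeat the actin scoring, and proceed once most treated lattices lack networks that controls retain. Divide the treated mean area by the starved vehicle mean. Using fed cells as the denominator would credit the drug with enlargement caused by starvation.

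A few small networks will survive, so model this as strongly reduced branching, and restrict your predictions to the substrate-attached membrane.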